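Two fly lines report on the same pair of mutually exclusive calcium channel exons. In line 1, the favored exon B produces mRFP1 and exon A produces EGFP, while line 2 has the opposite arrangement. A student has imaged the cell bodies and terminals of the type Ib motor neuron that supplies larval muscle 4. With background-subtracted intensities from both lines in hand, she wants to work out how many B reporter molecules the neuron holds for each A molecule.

The natural first move is to average every B/A intensity ratio. That assumes equal detection of the colors and one ratio throughout the neuron, yet terminals can favor the dominant exon more than somata.

Give each compartment its own molar B:A ratio, q, and its own efficiency of detecting red relative to green, k. Intensity is abundance multiplied by efficiency, so line 1 gives R1 = red/green = kq, and line 2 gives R2 = green/red = q/k.

Multiplication removes k, leaving q = sqrt(R1 × R2). Division removes q, leaving k = sqrt(R1/R2). Solve these once for somata and once for terminals.

Now define D = log2(terminal R/soma R) within each larva. If s is the log2 change in q between compartments and c is the log2 change in k, then D1 = s + c and D2 = s − c. The line means therefore give the exon-linked shift as (D1 + D2)/2 and the color effect as (D1 − D2)/2.

She should expect positive s but test both directions, since support comes from a single gene. Her answer is two reporter ratios, each comparable only with the same compartment in other neurons.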